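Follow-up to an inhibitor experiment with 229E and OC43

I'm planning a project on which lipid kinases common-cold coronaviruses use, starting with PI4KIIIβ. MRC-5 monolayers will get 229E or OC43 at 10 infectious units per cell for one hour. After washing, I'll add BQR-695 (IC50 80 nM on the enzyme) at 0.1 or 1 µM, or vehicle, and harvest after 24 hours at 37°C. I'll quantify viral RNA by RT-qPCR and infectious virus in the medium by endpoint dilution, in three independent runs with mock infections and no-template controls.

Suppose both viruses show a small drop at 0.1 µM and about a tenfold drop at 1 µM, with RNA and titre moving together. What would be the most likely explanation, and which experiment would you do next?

The dose response fits the compound's potency. Cellular ATP competes with kinase inhibitors, so a small effect near the enzyme IC50 and a large one at about twelve times that concentration is reasonable. Adding the drug after the hour of infection points to a step after initial uptake. RNA and titre falling together suggests less RNA synthesis, although this is clearest if the RNA comes from the cells, since RNA in the medium would also fall with a block in release.

Could the cells simply be too sick to make virus? Losing 90% of the yield that way would generally take substantial damage, and 24 hours with 1 µM of a fairly selective inhibitor is a mild exposure for a fibroblast monolayer. A modest loss of viability would not account for tenfold. Toxicity is therefore an unlikely explanation, and an ATP viability assay on drug-treated, uninfected wells can easily accompany the follow-up.

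The most likely explanation is that both viruses need PI4KIIIβ activity for efficient replication, plausibly to supply PI4P for their replication membranes. Next, I would test the target genetically. Knock down PI4KB with two independent siRNAs, confirm protein loss, and repeat the infections alongside a non-targeting control. Then restore expression with siRNA-resistant wild-type or kinase-dead enzyme. Reduced yield that only the wild-type enzyme rescues would establish that the viruses depend on its kinase activity.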